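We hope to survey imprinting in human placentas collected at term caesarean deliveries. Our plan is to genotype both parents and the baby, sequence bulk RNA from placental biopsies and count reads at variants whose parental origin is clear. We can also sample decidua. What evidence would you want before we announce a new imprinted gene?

Hold every new maternally biased autosomal gene as unresolved until you can show that the bias belongs to fetal RNA. Agreement across families is insufficient, because each mother's cells contribute only her alleles.

In late mouse placenta, correction using bulk maternal tissue leaves pronounced maternal bias in some genes expressed by maternal cells close to invasive trophoblast, most likely through contamination. That is a reason to check your biopsies, although the mouse filtering recipe has yet to be validated in people.

Use your decidua for the general correction, then compare the parental split of new calls with that of established imprinted genes. Consult a term single-cell or spatial atlas for each maternal candidate. Your genotypes offer another check: where the mother is heterozygous and the baby homozygous, reads with her untransmitted allele point to her RNA.

If new calls are balanced and absent from maternal cells, validate them normally. Otherwise, tabulate the maternal candidates outside your imprinting results. Try purified trophoblast for the most interesting, and announce only those that keep their bias in fetal transcripts.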